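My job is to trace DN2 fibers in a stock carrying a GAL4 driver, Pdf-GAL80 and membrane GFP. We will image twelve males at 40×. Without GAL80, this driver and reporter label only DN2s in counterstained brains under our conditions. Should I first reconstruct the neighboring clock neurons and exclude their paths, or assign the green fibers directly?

A repressor in the genotype makes me pause, since something nominally shut down can stay active enough to show. That happens with Clk206-GAL4 and cry-GAL80: s-LNvs and DN1as stay labeled, probably through an unfavorable balance of the two proteins, and their branches can pass for DN2 fibers.

But such escape needs a driver that would label the unwanted cells in the first place. Mine doesn't. Even if GAL80 failed completely, I would simply recover the parent pattern, which contains only DN2s.

The cell types to keep as candidates are those of the parent driver, and my list has one entry. Reconstructing the neighbors would therefore exclude nothing. I'll take the direct route, follow the green fibers from the somata to their ends, and record them as DN2 branches.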